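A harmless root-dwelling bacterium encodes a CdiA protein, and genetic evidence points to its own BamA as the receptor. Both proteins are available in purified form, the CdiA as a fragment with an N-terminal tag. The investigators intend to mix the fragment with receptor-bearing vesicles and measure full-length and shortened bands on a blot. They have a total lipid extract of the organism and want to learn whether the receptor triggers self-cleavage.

The design follows from what must happen before a short band appears. CdiA has to dock, insert into the bilayer, and cut itself. As a rough model, the cleaved fraction in lipid L is

F(L) = B(L) + D × I(L) × C,

where B is receptor-independent background, D is the fraction docked, I is the fraction of those that insert, and C is the fraction of those that cleave.

Subtracting an empty-vesicle measurement leaves approximately D × I(L) × C. If the lipid blocks a step after docking, this difference vanishes however good the receptor is. Minimising B is therefore the wrong goal. Evidence that BamA folds barrels in a lipid does not guarantee I either, because CdiA apparently inserts without BamA's gating action.

For the characterised E. coli fragment, polar extract is nonpermissive, and only saturated C10–C14 phosphatidylcholines are known to serve. DMPC is best, with F around 0.7 or higher and B around 0.1. It is thus the starting point, ahead of the organism's extract.

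1. Combine 200 µl of 10 µM receptor (Tris-buffered saline, pH 8, 0.03% dodecyl maltoside) with 40 µl of sonicated aqueous DMPC at 20 mg/ml. Omit receptor from a duplicate to obtain B.
2. Ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes.
3. Centrifuge at about 250,000 × g for two hours, resuspend in 200 µl, and briefly sonicate until translucent.
4. Incubate about 2.5 µM receptor with 1 µM CdiA, newly diluted from urea, at a constant 25 °C, sampling over four hours.
5. Blot for the tag and compute F = cleaved/(cleaved + uncleaved).

A binding mutant should give F near B, and a cleavage-site mutant should give zero. When F is low, carbonate-washed pellets help separate failed insertion from failed cleavage. The lipid ranking rests on one fragment, so check it for this pair by varying headgroup and chain length, each with and without receptor.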